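Mixtures can keep changing after you finish making them. In a pull-down, which fishes binding partners from cell extract, a truncated protein may be destroyed over several cold hours, possibly by the proteasome, a protein-shredding complex. Its absence is then misread as weak binding.

Stored gel samples can gain something instead. The protein pair SpyTag and SpyCatcher appears to continue linking after boiling, perhaps through refolding, which inflates the measured coupling. Neither chilling nor boiling guarantees that a sample stands still.

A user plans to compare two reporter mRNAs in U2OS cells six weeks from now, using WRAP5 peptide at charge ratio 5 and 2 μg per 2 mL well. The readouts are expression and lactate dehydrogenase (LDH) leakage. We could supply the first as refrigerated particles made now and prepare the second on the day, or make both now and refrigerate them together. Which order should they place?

The first option gives two mixtures unequal waits, so any drift will pass for a difference between their contents. As the truncated protein disappears and the linked pair accumulates, free peptide may give way to bound peptide, although this is untested. The freshly packaged mRNA would probably look more toxic.

Order both together. Unlike the protein samples, these may benefit from the delay. In HeLa cells, limited evidence indicates that this dose causes about 20% LDH release or more when fresh, but very little after 30–90 days mixed at 4 °C, with good expression. For U2OS that is only a suspicion. Ask us to reserve unmixed peptide and frozen mRNA, then test aged against fresh particles on one plate. Use the aged pair if leakage is lower and expression adequate, and report their age.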